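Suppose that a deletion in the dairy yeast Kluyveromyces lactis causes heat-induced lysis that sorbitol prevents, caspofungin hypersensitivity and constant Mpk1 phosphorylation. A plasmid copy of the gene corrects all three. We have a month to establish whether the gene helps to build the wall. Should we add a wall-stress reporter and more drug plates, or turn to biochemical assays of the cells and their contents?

A stray second mutation is the usual fear, but rescue by the plasmid disposes of it.

More troubling is that every observation reads out one downstream state. Tests joined in this way can all be fooled by a single fault, so adding more raises confidence without adding much evidence. On Western blots, antibodies from several suppliers can agree on the wrong band, probably because they recognise overlapping parts of the protein and share a cross-reaction.

The common state here is wall stress, which depends on internal pressure as well as wall strength. The reporter and plates would probably just register it again, and a gene controlling pressure could be filed under wall construction.

Choose the biochemistry. In Saccharomyces cerevisiae, trapped glycerol can produce all three phenotypes in cells whose walls appear fortified. In K. lactis, that is a suspicion to test. Suspend washed log-phase cells in water at an A600 near 0.7, and follow lysis beside wild type, with and without Zymolyase 20T, starting at 150 µg/ml. Measure intracellular glycerol in unstressed cultures, and begin deleting the glycerol-3-phosphate dehydrogenase needed to make it. Slow digestion, high glycerol and relief of the phenotypes would implicate pressure. Assign the gene to the wall only if digestion is fast, glycerol is normal and the phenotypes remain.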